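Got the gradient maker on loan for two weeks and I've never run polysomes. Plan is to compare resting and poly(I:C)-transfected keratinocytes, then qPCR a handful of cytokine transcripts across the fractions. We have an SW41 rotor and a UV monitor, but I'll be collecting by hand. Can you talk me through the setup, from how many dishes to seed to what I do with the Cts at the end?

Seed two 15 cm dishes per condition, aiming for 70% confluence, and practise on resting cells first. Compare mock transfection with 1 µg/ml poly(I:C) at four hours.

Add 100 µg/ml cycloheximide for five minutes. Lyse on ice in 500 µl of 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2 and 1% Triton, with cycloheximide, DTT and RNase inhibitor. Clear, then load equal A260 onto 10–50% sucrose in detergent-free buffer. Spin at 36,000 rpm for two hours at 4 °C.

Collect twelve equal fractions, marking the trace. Spike each with luciferase RNA, extract with TRIzol LS and reverse transcribe equal volumes.

Calculate 2^(spike Ct − target Ct) and plot each fraction's percentage of the total, alongside ACTB, for three replicates. Poly(I:C) can collapse polysomes and degrade rRNA, so check input RNA integrity.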